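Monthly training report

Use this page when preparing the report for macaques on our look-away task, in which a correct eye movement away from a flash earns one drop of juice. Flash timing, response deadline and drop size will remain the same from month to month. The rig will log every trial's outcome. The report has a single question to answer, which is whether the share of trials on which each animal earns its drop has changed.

1. Divide rewarded trials by attempted trials for each month, because that is the very quantity requested.

2. Include errors of every speed. In macaques, when a blank precedes the flash, looks launched about 100 ms after it mostly go wrong. Studies of rule lapses must therefore plot accuracy against response timing, especially as labs' findings differ. Here, every miss costs one drop, whatever caused it.

3. Compare the months directly, since the task is fixed, and enter the change with its confidence interval in the report.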